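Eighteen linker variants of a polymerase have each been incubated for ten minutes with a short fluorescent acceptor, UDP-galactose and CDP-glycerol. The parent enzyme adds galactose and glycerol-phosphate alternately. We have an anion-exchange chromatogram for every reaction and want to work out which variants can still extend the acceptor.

Ordinarily one counts later peaks, which wrongly assumes that only charge governs retention. Suppose galactose advances elution by a and glycerol-phosphate delays it by b. After n repeats, a short chain shifts by roughly n(b − a). When a approaches b, even five repeats can leave it unmoved.

Therefore, separate the products on 25% polyacrylamide, checked with short standards, and score acceptor-dependent ladders or smears distinct from acceptor and single-transfer controls. Reserve HPLC for single transfers, where nothing cancels, and longer polymers, where this approximation fails and retention follows length.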